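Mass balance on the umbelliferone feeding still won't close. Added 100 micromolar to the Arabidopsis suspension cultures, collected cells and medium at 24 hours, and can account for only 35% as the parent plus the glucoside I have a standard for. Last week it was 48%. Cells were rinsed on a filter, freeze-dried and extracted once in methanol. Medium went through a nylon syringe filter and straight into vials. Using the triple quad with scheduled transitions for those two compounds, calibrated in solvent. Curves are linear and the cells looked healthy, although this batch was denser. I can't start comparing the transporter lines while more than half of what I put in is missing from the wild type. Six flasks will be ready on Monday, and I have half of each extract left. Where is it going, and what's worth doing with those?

My best bet is that it's in conjugates your scheduled transitions can't see, particularly malonylated skimmin. Next come ion suppression and incomplete extraction, followed by adsorption to nylon. Peroxidases may also turn some into oxidised or wall-bound material. Denser cells could worsen most of these, so the drop to 35% doesn't distinguish them.

Before Monday, use small aliquots of the extracts for three checks. Run an unscheduled precursor scan for m/z 163 in positive mode, looking especially for the malonylglucoside at 411. Hydrolyse another aliquot in 1 to 2 M HCl at 90 °C for an hour, alongside your glucoside standard, then neutralise and measure total umbelliferone. Any excess over the parent plus known glucoside reveals hidden conjugates. Finally, spike in both standards and compare neat and tenfold diluted samples. Poor spike response or higher calculated amounts after dilution mean you need matrix-matched calibration, including for the hydrolysates.

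You can test the filter today by comparing filtered and centrifuged spiked medium. I'd switch to centrifuging anyway. Re-extract the pellets if you kept them, and in future use three rounds of 70 to 80% methanol, since neat methanol can extract polar conjugates poorly from dry cells.

On Monday, match the cell densities and feed four flasks. Leave one unfed for blank matrix, and heat-kill the last before feeding to measure passive binding. Add a cell-free flask of dosed medium to check stability. Sample immediately and at 2, 6 and 24 hours, keeping the rinses and recording volumes and biomass so you can balance total moles. Add 4-methylumbelliferone at extraction to track recovery. A shortfall at time zero points to handling, while progressive loss only in live cultures points to metabolism.

If hydrolysing both extracts and medium recovers roughly 80% or more, compare the transporter lines using total umbelliferone in each. Otherwise, try alkaline hydrolysis of the pellet, and run the comparison at an early time when the balance still closes.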